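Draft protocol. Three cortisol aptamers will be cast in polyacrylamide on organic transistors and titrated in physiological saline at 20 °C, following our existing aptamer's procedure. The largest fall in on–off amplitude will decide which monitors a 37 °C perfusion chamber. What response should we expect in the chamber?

Comments. The newcomers inherit a procedure built for something else. That penalizes any whose best conditions lie elsewhere, much as a cocktail that helps fibroblasts become dopamine neurons hinders glial progenitors. Here the inherited setting is temperature, so the bench winner could disappoint in the chamber, and a better aptamer could be lost.

You cannot even assume a fall. Cortisol, though neutral, evidently alters these gels' capacitance, and the resulting signal can vanish or become a rise on warming while binding continues. Altered refolding is the likely reason.

1. Prepare three gels per aptamer, with nonspecific DNA controls.
2. Titrate at controlled temperatures of 21, 25, 35 and 37 °C.
3. Subtract each temperature's stable blank, keeping the sign.
4. Select and calibrate at 37 °C, away from any null.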